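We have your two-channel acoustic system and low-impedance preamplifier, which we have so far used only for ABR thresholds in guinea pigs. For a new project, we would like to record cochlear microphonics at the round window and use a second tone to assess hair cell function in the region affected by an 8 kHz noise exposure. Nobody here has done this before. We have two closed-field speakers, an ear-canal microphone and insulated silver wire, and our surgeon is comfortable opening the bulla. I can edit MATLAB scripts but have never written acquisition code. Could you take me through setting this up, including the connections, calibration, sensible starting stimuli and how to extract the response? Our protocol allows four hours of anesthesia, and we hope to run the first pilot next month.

Adapt your ABR setup, first confirming that it can drive both channels independently and save waveforms.

- Place a silver ball on the round window, with neck reference and leg ground. Start at 100 times gain, passing 0.1 to 30 kHz, since ABR filters remove CM.
- Use one speaker per tone, calibrating each in the sealed canal after opening the bulla.
- Record microphone and electrode synchronously at 96 kHz or above.
- Try 4 to 16 kHz suppressors in half-octaves at 65 dB SPL, with 45 dB SPL probes at the suppressor frequency divided by 2.1. Closely spaced tones isolate currents that largely cancel, giving less signal.
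- Interleave probe-alone and paired tones, averaging 64 each without alternating polarity. FFT a steady 100 ms and subtract the complex probe values. This residual is more place-specific than raw CM and reflects the suppressor's place, so plot it against suppressor frequency.

Pilot on an unexposed animal, keeping the niche dry. The best spacing in guinea pigs is uncertain, so check that residuals clear the noise by 6 dB. Block the sound tube to exclude electrical pickup.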